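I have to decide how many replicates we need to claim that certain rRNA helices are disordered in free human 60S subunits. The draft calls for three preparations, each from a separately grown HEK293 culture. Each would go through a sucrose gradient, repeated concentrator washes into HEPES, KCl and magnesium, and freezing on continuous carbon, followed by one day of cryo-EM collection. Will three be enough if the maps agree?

The usual objection would be that the replicates aren't independent, but separate cultures answer that. All three do, however, share a cleanup that removes a bulk ingredient on the assumption that it is dispensable. If an ingredient like that is quietly preserving the sample, every repeat suffers the same harm. Agreement then shows only that the harm is reproducible.

Here we'd be washing out sucrose. Isolated 60S subunits can aggregate without it, and can lose peripheral rRNA order when little remains, even on carbon with a 2 Å core. The reason isn't settled, though it may protect them against the concentrator membrane or the air–water interface. Three matching maps could thus persuade me that helices are disordered in the free subunit when we had disordered them ourselves. Ten would be no better.

So I'll keep three cultures and change the preparation. Each pool gets one sixfold dilution to 12% sucrose, which for a 27% pool means 9% in the diluent. I'll concentrate to about 2 µM and snap-freeze the stocks, so that grids can be made together. Diluting tenfold before plunging leaves 1.2%. I'll also reserve material and a fourth day for a preparation with more sucrose. For helices that remain weak, I'll check whether they share a face that might touch an interface, and compare the two conditions at equal particle numbers and about 6 Å. Any helix that reappears gets dropped from the claim.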